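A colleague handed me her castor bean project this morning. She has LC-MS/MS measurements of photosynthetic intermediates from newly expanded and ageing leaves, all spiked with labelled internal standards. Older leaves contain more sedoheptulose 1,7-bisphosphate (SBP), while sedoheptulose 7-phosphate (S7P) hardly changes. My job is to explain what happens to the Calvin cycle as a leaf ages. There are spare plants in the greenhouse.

I'm tempted to say that SBPase slows with age, but that presumes the extra SBP is cycling. Cassava and maize carry a lot of apparent SBP that fails to take up ¹³CO₂. If old castor leaves accumulated such an inactive pool, or a lookalike compound, I would get this same spreadsheet, internal standards and all. I have no evidence either way for castor, and I can't borrow another plant's factor.

So I need labelling curves for both leaf ages. I'll give ambient-level ¹³CO₂ in humid air at growth light and temperature, freeze-clamping without shade from ten seconds to an hour, with unfed controls. After correcting the isotopologues for natural abundance, I'll see whether SBP plateaus with S7P and the others.

If it does, her totals stand. Otherwise I'll multiply SBP and S7P each by one minus its unlabelled fraction and show both versions of the ratio, noting my assumption that only the active pool labels and that it turns over fully. Meanwhile, I'll check whether the age pattern holds with SBP left out.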